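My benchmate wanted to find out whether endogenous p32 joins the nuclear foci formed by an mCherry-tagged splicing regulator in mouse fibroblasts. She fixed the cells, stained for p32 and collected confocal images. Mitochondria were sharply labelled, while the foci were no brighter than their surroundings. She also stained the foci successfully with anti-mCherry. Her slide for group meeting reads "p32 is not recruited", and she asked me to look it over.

The slide should say "undetermined" for now. Her anti-mCherry result shows that the foci admit an antibody, but p32 might be present with hidden epitopes. A p32 antibody can recognise mitochondrial, nucleoplasmic and clumped cytoplasmic protein while missing nuclear puncta. That evidence is qualitative and confined to one antibody in chicken cells, so she must check her own.

She should replace roughly the first 75 residues of p32 with GFP, removing the mitochondrial targeting signal, provided her epitopes survive. Cells expressing this alone and with the regulator then go through her unchanged p32 stain, read in far-red. After selecting foci by GFP, she should compare background-corrected focus-to-nucleoplasm ratios between the two channels. She also needs dim cells, visible antibody staining of diffuse fusion, and separate exposures for native p32.

If the antibody follows GFP into the regulator's foci, "no detectable enrichment" becomes defensible. If it misses them, she should try another protocol and retest. If GFP stays out, nothing has been validated. Entry of the fusion would not prove endogenous recruitment or binding.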